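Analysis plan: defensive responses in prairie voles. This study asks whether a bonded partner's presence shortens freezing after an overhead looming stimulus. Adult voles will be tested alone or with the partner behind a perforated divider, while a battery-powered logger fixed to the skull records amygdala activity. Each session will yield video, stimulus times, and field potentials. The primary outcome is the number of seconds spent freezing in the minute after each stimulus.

Before enrollment, we will film habituated, unthreatened voles side-on for full sessions, with and without loggers. Burdened mice can rest headgear against floors or walls, making rest indistinguishable from freezing even by eye. That evidence is slight, so voles need their own check.

If loggers cause propping or increase stillness beyond day-to-day variation, we will reduce or support the weight and retest. Scoring will be calibrated only after posture is normal. Should ambiguity remain common, freezing will come from separate, unequipped voles tested identically, and recordings will be aligned to stimulus onset.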